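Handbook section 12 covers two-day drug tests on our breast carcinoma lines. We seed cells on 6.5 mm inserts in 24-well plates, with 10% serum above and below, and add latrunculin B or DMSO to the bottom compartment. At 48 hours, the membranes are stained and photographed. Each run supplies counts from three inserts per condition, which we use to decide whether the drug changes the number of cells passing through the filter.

1. Save the plate when you lift out the inserts. Cells can cross and then fall off, and an actin drug can increase this population while membrane counts stay flat.
2. Handle inserts gently and count their undersides, because rough handling dislodges cells.
3. Spin down the bottom medium and count viable cells, since some will not have settled.
4. Fix each floor in 70% ethanol, give it two gentle PBS washes, and count about eight random fields at 100×. Scan sparse or patchy floors completely, because a few fields represent them poorly.
5. Multiply each mean field count by surface area divided by field area. Use 1.9 cm² for floors and 0.33 cm² for membranes, or you will underweight floors roughly sixfold.
6. Record underside cells as U, floor plus floating cells as D, and estimated crossing as U + D. Keeping all three distinguishes greater accumulation from looser attachment alone.
7. Check viability and repeat with a nonlethal, division-blocking dose of mitomycin C, because growth and death also change totals.
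8. If the plate was discarded, report only underside retention, since total crossing cannot be recovered.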